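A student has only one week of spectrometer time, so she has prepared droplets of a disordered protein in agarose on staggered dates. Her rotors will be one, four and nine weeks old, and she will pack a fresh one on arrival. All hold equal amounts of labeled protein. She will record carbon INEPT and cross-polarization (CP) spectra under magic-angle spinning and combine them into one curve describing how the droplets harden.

Draw a separate expected curve for each signal, and let the INEPT curve rise at late ages. This applies to staggered rotors just as it does to one rotor followed over time.

**Question 1. Why could a single hardening curve mislead her?**

It assumes that INEPT falls whenever solid forms. Droplets can instead grow a solid shell around a liquid interior. CP may appear within hours and eventually level off, while INEPT dips slightly, then rises and sharpens, even beyond the CP plateau. The remaining liquid protein probably tumbles faster, so more signal survives the transfer delays. A stronger signal need not mean more liquid.

**Question 2. How should she collect and fit the data?**

She should record both spectra immediately after packing the fresh rotor and repeatedly for two days, without assuming that the first point is free of solid. The early slopes need separate fits and may not balance, possibly because both experiments miss protein with intermediate motion. She should then measure every older rotor, even if CP has stopped changing, and allow roughly 10% uncertainty between sessions. Geometry must match across rotors, since a bulk phase may show slower CP growth, little dip and a smaller rise.

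**Question 3. How should she interpret stronger INEPT in the oldest rotor?**

She should compare integrals and linewidths, since narrowing and newly resolved J multiplets suggest faster motion. Next she should measure the proton and carbon transverse relaxation times and divide each area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. This estimates the relative mobile population. To check for proteolysis or dissolution, she should run gels on supernatants of parallel samples, look for fragments or a strengthening intact band, and confirm that droplets persist. Results differ between labs, and droplets that solidify throughout may behave otherwise, so she must establish the pattern for her own protein.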